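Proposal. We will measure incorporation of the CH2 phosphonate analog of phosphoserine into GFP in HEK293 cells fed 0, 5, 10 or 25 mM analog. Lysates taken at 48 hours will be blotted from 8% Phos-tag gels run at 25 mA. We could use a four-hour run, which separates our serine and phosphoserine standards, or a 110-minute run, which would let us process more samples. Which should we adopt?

Review. The attraction of four hours is that it resolves a reference pair, but neither member of that pair is what you are measuring. The best conditions for two known species can be poor for a third, however similar it looks on paper, and extra separation time also gives bands time to spread. In your titration, signal lost from the analog band would depress the curve. The lower doses might appear to do nothing at all.

Choose 110 minutes. One would expect from its pKa that the phosphonate would trail only slightly behind the serine form. Instead it can lie well above even phosphoserine, and long runs make it diffuse. No mechanism has been established, and the spacing may vary with the site.

Add an analog standard, and trim the time further if its band smears. The serine and phosphoserine standards will probably overlap, which costs this measurement nothing. Transfer all of the resolving gel, identify the high band by the standard and by its absence at 0 mM, and plot upper / (upper + lower) against dose.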